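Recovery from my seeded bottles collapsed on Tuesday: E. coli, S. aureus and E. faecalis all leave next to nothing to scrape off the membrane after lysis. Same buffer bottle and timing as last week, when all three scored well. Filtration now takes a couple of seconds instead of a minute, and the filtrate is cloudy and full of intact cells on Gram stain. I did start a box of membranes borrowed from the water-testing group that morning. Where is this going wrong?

The borrowed membranes are almost certainly too coarse. Fast flow and intact cells in the filtrate mean the bacteria are surviving lysis and passing through. Check the box for pore size and material, since water labs also stock glass fibre filters and membranes rated at several microns. Go back to your original type, normally 0.45 or 0.2 µm.

If the rating is right, suspect a torn membrane or liquid bypassing one that is badly seated or the wrong diameter. Check the seal and make sure you haven't loaded a separator sheet.

To confirm, split one lysate between the old and borrowed membranes in the same holder. If both leak, the holder is at fault. Until replacements arrive, pellet the lysate at about 13,000 g for two minutes and wash it instead.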